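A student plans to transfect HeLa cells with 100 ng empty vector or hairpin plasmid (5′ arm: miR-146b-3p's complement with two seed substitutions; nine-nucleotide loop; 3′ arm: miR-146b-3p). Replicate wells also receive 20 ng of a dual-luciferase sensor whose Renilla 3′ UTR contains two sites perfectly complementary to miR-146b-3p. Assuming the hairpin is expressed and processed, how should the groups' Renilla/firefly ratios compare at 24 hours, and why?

Let's start with what can pair with what. The 3′ arm supplies miR-146b-3p, which matches both sensor sites perfectly, so Ago2 can slice the Renilla message. Firefly has no sites and reports delivery.

Could the 5′ strand also mature and repress Renilla? It may load, but it has nearly the same sequence as the sites, so it cannot pair productively with them. It would need a chance match elsewhere, and an isolated seed match typically gives tens of percent repression at most, against severalfold for slicing.

Next we check amounts and timing. We have roughly five or more hairpin plasmids per sensor, entering largely the same cells. Each loaded Ago2 cuts repeatedly, so perhaps thousands of complexes per cell can handle a comparable or larger pool of messages. Guide accumulates over roughly 6 to 12 hours, while some Renilla is already being made. That early protein softens the effect, but most reporter output comes later.

We therefore expect a clearly lower Renilla/firefly ratio with the hairpin than with empty vector at 24 hours, roughly two- to fivefold lower, because miR-146b-3p directs cleavage of Renilla mRNA while sparing firefly.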